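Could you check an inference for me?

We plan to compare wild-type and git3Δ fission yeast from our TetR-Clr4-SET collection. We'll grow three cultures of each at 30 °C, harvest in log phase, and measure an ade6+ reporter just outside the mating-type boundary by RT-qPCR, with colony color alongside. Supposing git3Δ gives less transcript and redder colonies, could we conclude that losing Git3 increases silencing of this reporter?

Yes. A signaling mutant in a silencing assay does make me ask whether the strains start alike, since a poor start can pass for a failure to persist. That happens at tetO-gfp+, where git3Δ, unlike epe1Δ, is badly silenced before tetracycline releases the tether, and late off fractions don't simply measure memory.

That error needs a release, and an inference about what survives it. You have neither, because you are measuring standing silencing at a native boundary. The difference between the strains is itself your result, and git3Δ is expected to increase silencing there, though less than epe1Δ does. Normalize ade6+ to your usual reference transcript, compare the three cultures of each strain, and report increased boundary silencing.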